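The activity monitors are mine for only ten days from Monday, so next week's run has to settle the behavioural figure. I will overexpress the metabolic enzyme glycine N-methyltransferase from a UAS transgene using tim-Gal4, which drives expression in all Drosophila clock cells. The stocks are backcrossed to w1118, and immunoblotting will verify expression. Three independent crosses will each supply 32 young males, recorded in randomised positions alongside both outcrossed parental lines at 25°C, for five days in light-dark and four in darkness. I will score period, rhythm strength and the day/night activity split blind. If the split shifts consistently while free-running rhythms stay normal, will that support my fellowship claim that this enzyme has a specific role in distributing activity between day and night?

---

The monitors count beam crossings, and a consistent change in their day/night split would show that flies carrying both transgenes behave differently from flies carrying either alone. Backcrossing and both parental controls make background or insertion effects unlikely explanations, while independent crosses, randomised positions and blind scoring cover vial and incubator effects.

Four days of darkness is short for estimating period, so a small change could escape notice. With 96 experimental males, though, a substantial change or loss of rhythmicity should be visible. That is adequate for saying the clock is broadly intact.

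The harder step is attributing the shift to this particular enzyme. Neither parent makes a UAS-driven protein, so only the experimental flies bear the burden of abundant extra protein throughout their clock cells, including photoreceptors, glia and peripheral tissues, during development as well as adulthood. Mild stress in those cells could alter light responses, feeding or the siesta, each of which can move the split without changing period. Normal free-running rhythms therefore would not establish specificity. A generic effect would also repeat across all three crosses, and the immunoblot would look just the same.

Separating these explanations takes the same driver expressing a comparable amount of an irrelevant protein, ideally the catalytically inactive enzyme. Even then, an effect of excess enzyme would not show that the normal amount performs this job. A new cross takes about ten days to yield adults at 25°C, so one started now would miss the recording window.

I am confident that this run alone cannot support a specific role, although the effect may well be real. Use the slot, and add age-matched tim-Gal4 males expressing UAS-GFP or a similar neutral protein in the same background if any are already available. Word the fellowship figure as showing that overexpression in tim-expressing cells shifts day/night activity without detectably altering free-running rhythms, leaving the enzyme's specific role as the question the fellowship will test.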